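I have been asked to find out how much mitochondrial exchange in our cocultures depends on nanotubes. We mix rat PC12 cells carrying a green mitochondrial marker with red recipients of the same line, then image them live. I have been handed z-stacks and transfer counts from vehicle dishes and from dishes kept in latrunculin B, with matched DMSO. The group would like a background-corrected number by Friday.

The subtraction needs a treated arm that has lost its tubes, so is there any reason to doubt this drug? There would be in Dictyostelium. In that amoeba, 10 µM latrunculin B makes nanotubes roughly 25 times more common, possibly with support from microtubules, and I would need 50 µM cytochalasin D to obtain a tube-free control.

These are rat cells, however. PC12 nanotubes depend on F-actin, and latrunculin B is an established way to suppress them. The amoeba's response gives me no reason to replace our control, so I will use the dishes I have.

As with any inhibitor, I will confirm the effect while scoring the stacks, counting thin connections above the substrate per 100 cells. For each independent experiment, I will take the percentage of recipients with green mitochondria under vehicle and subtract the percentage under latrunculin B. On Friday I will present the mean difference and its spread. I will call it latrunculin-sensitive transfer, since disrupting actin also affects uptake and movement.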